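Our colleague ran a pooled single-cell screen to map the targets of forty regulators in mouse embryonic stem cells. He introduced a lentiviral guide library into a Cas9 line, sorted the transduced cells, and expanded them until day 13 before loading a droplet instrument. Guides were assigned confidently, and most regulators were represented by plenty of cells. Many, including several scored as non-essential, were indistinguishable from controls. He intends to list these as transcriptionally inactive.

Cells sharing a guide are a mixture of null and functional cells, and both that mixture and the cells' state can change as they divide. A strong response at days 3–5 can thus be undetectable from about day 7, perhaps through competition or compensation, even for a non-essential gene. Reading each cell's guide does not reveal whether its protein is gone. His day 13 negatives should remain undecided until he has looked earlier.

First, pilot a few regulators on days 2, 3, 4, 5 and 7 against controls of equal age. Fading rests on limited evidence and results differ among labs, so this also tests whether it occurs in his stem cells.

Second, follow the share of guide-bearing cells relative to a Cas9-free culture, and assay frameshifts or protein at each collection. Losing signal and frameshifts together points to selection, whereas losing signal with the protein still missing points to compensation.

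Third, and most important, rerun the screen at the first time that gives a repeatable response, ahead of any dropout. Lacking a pilot, he should load non-essential regulators on day 4 and essential ones on day 2. Long-lived proteins may need longer.

Fourth, allow for dilution. With null fraction f and true fold change r, a guide's average fold change is about 1 − f + fr. Use three guides per gene, plus non-targeting and safe-locus cutting controls. For bulk confirmation, eight replicates of a few hundred sorted cells are workable, with FDR under 0.1 and absolute log2 fold change over 0.2.

Fifth, require correlated fold changes across guides, neighbouring days and a separate transduction.

His existing data remain useful for describing the adapted state. The early data should contain fewer secondary effects, though they cannot prove direct regulation.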